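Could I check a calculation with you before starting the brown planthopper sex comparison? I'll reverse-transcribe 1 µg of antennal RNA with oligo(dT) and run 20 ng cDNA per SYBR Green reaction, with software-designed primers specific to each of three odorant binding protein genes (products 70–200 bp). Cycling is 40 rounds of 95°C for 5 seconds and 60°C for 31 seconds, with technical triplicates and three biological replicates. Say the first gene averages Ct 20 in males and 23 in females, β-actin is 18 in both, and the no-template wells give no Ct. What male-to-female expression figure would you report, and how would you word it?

Let's subtract actin first. We get a ΔCt of 2 in males and 5 in females, so ΔΔCt is −3, which means eightfold if the product doubles each cycle.

Could SYBR Green be counting something else? Primer dimers need not cancel between sexes, since they matter more where target is scarce. But our no-template wells are blank and Cts of 20 and 23 indicate plentiful template, so dimers are unlikely to contribute much. An off-target product would have to rival the real one to move a Ct by even one cycle. That is unlikely with specific primers, and a melt curve will check it.

Amplification efficiency does not fully cancel either. Actin's drops out because its Cts match, which at equal RNA input also supports it as a reference. If the target amplifies at 90% efficiency, we get 1.9 cubed, or about 6.9, leaving the conclusion intact.

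We would report a male-to-female ratio of about 8: "Transcript abundance of this gene was approximately eightfold higher in male than in female antennae, normalized to β-actin (2^−ΔΔCt method, three biological replicates)." We can add an interval calculated from the biological replicates' ΔCt values.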